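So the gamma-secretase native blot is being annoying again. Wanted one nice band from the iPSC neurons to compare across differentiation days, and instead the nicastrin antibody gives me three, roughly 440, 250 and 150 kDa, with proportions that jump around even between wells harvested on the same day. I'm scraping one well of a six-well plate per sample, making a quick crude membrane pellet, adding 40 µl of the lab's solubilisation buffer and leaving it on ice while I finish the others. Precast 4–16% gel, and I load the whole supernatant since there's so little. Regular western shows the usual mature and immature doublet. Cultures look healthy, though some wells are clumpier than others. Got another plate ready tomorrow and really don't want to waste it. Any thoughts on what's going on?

Most likely the complex is falling apart to different degrees because each well gets a different detergent-to-protein ratio and time on ice. The 440 kDa band is probably intact complex, 250 a subcomplex, and 150 free nicastrin or nicastrin with APH-1.

For tomorrow's plate:

1. Check the detergent. DDM and Triton can split gamma-secretase, so use fresh 1% digitonin.
2. Resuspend membranes without detergent, run a BCA on a little, and match everything at about 1 to 2 mg/ml. Pool wells if needed.
3. Add detergent to all samples together, leave for 30 minutes on ice, spin hard and load equal protein.

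Test one pooled sample at 0.5, 1 and 2% detergent first, and snap-freeze the other pellets. Shifting proportions point to solubilisation, while a presenilin-1 blot helps identify the intact complex.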